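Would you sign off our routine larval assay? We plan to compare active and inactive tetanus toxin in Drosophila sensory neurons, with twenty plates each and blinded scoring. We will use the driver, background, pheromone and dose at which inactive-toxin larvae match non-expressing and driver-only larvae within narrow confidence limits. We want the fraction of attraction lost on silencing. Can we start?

Your baseline is itself an engineered animal, which matters if the engineering already causes part of the deficit. One conditional Atf4 mouse lacks the protein even before its gene is deleted, leaving deletion nothing to reveal. Inactive tetanus toxin can cause a milder version of that difficulty, lowering attraction so that normal behaviour is understated.

For that to distort your fraction, the inactive-toxin larvae must fall appreciably below those expressing neither toxin. Under your exact conditions they match closely, and narrow limits establish this in a way that a merely nonsignificant difference would not.

Yes, start as planned. Run the two groups together with plates as replicates, and use the inactive-toxin mean as your baseline. Divide the difference between the groups by that mean, and report the fraction with its confidence interval.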